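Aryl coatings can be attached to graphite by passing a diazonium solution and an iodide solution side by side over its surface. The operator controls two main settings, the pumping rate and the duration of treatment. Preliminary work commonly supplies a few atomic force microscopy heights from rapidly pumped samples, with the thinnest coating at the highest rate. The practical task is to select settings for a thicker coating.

These heights arise from competition for aryl radicals. Mixing generates the radicals, but also yields iodine, which captures them extremely quickly. Rapid pumping allows little time for generation, while slow pumping lets iodine collect. Thickness therefore peaks between the extremes, and extending the fast-flow trend can predict a multilayer where only a monolayer will grow.

Locate that peak first. Calculate residence time as channel volume divided by combined flow, begin near 0.2 seconds for reagents around 10 mM, and test faster and slower settings for equal durations. Measure step heights down to bare graphite at one fixed position, since the Raman D/G ratio does not follow multilayer thickness. A profile that rises and then falls downstream cautions against further slowing.

Next, lengthen the treatment at the best setting. Growth after the first layer is sluggish, and a few nanometers may take hours. Reserve long, slow treatments for coatings whose continuity matters most.

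Slow-flow evidence is sparse and the iodine mechanism is inferred, so repeat the search whenever geometry or concentration changes.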